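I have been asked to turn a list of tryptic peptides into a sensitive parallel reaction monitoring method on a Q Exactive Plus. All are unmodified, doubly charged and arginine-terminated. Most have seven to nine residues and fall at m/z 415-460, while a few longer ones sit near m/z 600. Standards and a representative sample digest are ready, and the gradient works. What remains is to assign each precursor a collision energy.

Most people would reach for normalized collision energy (NCE) 27 and test a little on either side. If I convert that to direct collision energy with CE ≈ NCE × (m/z ÷ 500) × 0.9, I get about 22 at m/z 450. Yet short peptides of this type tend to be strongest at 10-12. I could test 18 through 26, choose the winner and never come near the best setting. Presumably the mobile proton makes them so easy to cleave that the excess goes into destroying fragments.

My first injection therefore belongs at CE 10, as low as this instrument goes. I will raise it by 2 each time until every target has clearly lost signal. The longer peptides near m/z 600 should turn over later, at around 16.

Next I will draw curves of peak area for each peptide's top ten or so fragments, plus their total. For the short ones, I may see nothing but a downhill slope. That would be a usable answer, and I would describe it as a maximum at the instrument limit, since I cannot see whether less energy would be better still.

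If I also try NCE, I will acquire that series independently instead of assuming the formula makes the two modes interchangeable.

Then I need the real digest, because a fragment that dominates in a standard may overlap with background in a sample. I will find a quantifier free of interference, revisit CE using its curve alone, and make sure the qualifiers remain measurable for ion ratios. Triplicate runs against NCE 27 will tell me what I have gained, which may be less for longer targets.

These expected values are thinly supported and exceptions occur. They tell me where to look, while my own data will determine what goes into the method.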